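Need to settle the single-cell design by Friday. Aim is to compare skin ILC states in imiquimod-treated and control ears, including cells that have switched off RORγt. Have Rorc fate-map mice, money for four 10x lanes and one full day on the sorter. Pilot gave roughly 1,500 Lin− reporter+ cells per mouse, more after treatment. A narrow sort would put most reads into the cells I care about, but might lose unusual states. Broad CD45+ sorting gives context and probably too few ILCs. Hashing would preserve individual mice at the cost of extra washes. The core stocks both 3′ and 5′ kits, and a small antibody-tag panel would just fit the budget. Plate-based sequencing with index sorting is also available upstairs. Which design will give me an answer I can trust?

I'd use hashed 10x on an enriched sort, with individual mice as replicates. The fate map retains cells that have switched off RORγt, so sorting on the reporter protects your main question.

1. Use six treated and six control mice at one time point, with both ears pooled per mouse. Controls should be separate, vehicle-treated animals because imiquimod has systemic effects.
2. Sort live CD45+ Lin− reporter+ cells without requiring CD127 or CD90, and leave NK1.1 out of the dump. Exclude CD3, TCRβ and TCRγδ, plus CD5 in its own channel. T cells carry the reporter too, and αβ cells that have lowered their receptor can fill much of this gate, but they keep CD5. It may miss γδ cells.
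3. Top up to roughly 5,000 cells per mouse with Lin− reporter− CD90+ or NK1.1+ cells and some total CD45+ cells. Include some of the excluded CD5+ cells to confirm they are T cells, since this gate needs validating in skin. Record the proportions, and take abundance from flow counts.
4. Add hashtags and antibody tags during the sort stain, so they share its washes. Useful tags include CD5, CD127, CD103, CCR6, NK1.1, ICOS and TCRγδ, using clones that don't compete with your sorting antibodies.
5. Put three mice in each lane, mixing conditions, or pool all twelve across four lanes if timing allows. Expect to recover perhaps a third to half of the sorted target cells, and aim for 40,000 reads per cell.
6. Choose 5′ with TotalSeq-C reagents, which lets you add TCR libraries to identify contaminating T cells. Analyse by pseudobulk per mouse.

Beforehand, rehearse the digest and stain to check that the epitopes survive. Recount both conditions with CD5 excluded, because your 1,500 cells and the rise after treatment may partly be T cells. Missing Rorc reads can simply be dropout, so confirm RORγt loss by protein staining in a parallel cohort, using a fixation that preserves the reporter. Also have the reporter transcript added to the reference, though its detection will be incomplete.

If the rehearsal leaves only a few hundred CD5− target cells per mouse, switch to index-sorted plates, which waste fewer cells and link each to its reporter intensity. If hashing alone fails, run two independent pools per condition and treat the comparison as exploratory.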